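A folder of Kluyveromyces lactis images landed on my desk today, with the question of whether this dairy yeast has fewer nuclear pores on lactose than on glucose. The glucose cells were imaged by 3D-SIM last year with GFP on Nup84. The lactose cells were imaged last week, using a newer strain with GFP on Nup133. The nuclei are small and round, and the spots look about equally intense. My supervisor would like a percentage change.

What would that percentage mean? Sugar, tag and date all changed. In fission yeast, the choice of nucleoporin shifts counts reproducibly, even between equally bright members of one subcomplex. Support beyond that species is lacking, but I can't assume these two tags agree.

So I need fresh cultures. I'll grow the Nup133 strain on both sugars and image them together on several independent days. The old strain on glucose goes alongside, so I can establish the new baseline and see the direction and size of any offset. A lower baseline wouldn't by itself mean a faulty tag.

I'll pick cells with similar buds, hold the spot finder's settings constant after inspecting its output, and calculate spots per convex hull area. Each lactose value gets divided by that day's Nup133 glucose mean. The percentage change in density is 100 × (ratio − 1), reported across days with nuclear areas beside it.

If spots decline, I'll look at background-subtracted fluorescence per area before reconstruction. An unchanged signal could mean the pores have bunched together.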